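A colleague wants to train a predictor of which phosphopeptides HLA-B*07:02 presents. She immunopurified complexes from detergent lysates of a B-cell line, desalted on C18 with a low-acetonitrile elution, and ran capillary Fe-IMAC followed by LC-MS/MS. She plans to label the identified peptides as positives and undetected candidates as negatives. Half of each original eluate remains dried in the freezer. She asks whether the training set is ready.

It is not ready, because the predictor could learn the cleanup's preferences. C18 can lose hydrophilic peptides, weak elution leaves hydrophobic ones behind, and carried-over detergents and polymers suppress ionization. Real ligands would then become negatives.

She should reprocess the reserve by hydrophilic interaction chromatography (HILIC). After spiking phosphopeptide standards, she should digest capillary-clogging DNA with 5 U Benzonase in 100 µL of 20 mM Tris (pH 8) with 2 mM MgCl₂ for an hour at 37 °C, although histones may remain. The redried sample goes onto a conditioned polyhydroxyethyl aspartamide tip in 90% acetonitrile/20 mM ammonium formate (pH 3). She should wash with that solvent and elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid. Before Fe-NTA enrichment, the thoroughly dried peptides need two rounds of anhydrous 3 M methanolic HCl in a hood, each just 15 minutes to limit side products.

The gain for phosphopeptides is not established, so she should compare the lists for newly found early and late eluters. Even then, nondetection does not prove absence.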